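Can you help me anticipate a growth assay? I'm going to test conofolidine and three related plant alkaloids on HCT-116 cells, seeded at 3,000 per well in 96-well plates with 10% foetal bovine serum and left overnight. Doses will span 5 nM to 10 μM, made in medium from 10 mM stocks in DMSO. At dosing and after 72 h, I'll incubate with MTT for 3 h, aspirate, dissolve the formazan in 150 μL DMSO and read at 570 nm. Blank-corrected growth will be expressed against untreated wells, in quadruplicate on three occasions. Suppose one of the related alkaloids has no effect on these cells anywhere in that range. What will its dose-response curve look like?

Let's imagine we wrongly call this alkaloid inhibitory, although the blanks, starting plate and untreated wells all look fine. What could they have missed? The untreated wells lack DMSO, so any solvent effect would be credited to the compound. But 10 μM from a 10 mM stock is a thousandfold dilution, giving 0.1% DMSO at the top dose and 0.01% at 1 μM. We would generally need roughly 0.5 to 1% to slow HCT-116 appreciably over 72 hours. Here we expect a few percent at most, far too little to create a potency value. A 0.1% vehicle well would confirm that cheaply.

We might also ask whether the alkaloid could reduce MTT or add colour by itself. At 10 μM or less, with the medium aspirated and a strong cellular formazan signal, that contribution should be negligible.

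So we expect a flat curve at about 100% of untreated growth from 5 nM to 10 μM, with ordinary well-to-well scatter. Treated and untreated wells will rise equally above the reading taken at dosing. The curve will never approach 50% inhibition, and we would report the GI50 as greater than 10 μM.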